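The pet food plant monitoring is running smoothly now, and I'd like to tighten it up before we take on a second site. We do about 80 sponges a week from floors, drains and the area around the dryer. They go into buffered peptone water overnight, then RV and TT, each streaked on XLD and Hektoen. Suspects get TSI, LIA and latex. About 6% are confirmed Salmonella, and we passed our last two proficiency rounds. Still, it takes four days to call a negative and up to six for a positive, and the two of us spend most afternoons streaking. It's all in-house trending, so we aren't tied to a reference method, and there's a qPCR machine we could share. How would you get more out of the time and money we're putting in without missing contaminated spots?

I'd screen the overnight peptone water by qPCR and culture only the positives. Negatives would be out the next day, and you'd streak perhaps five to ten samples a week, cutting 320 plates to 40 or fewer.

Choose a kit validated for environmental sponges, with an internal amplification control, since drain residues can inhibit PCR. Enrich for 18 to 24 hours, using neutralizing sponges and keeping the full incubation because cells near the dryer recover slowly. Refrigerate the broths until results are in, and send positives into RV and TT that day. Retest inhibited lysates at 1:10, or culture those samples.

Run both methods for about four weeks, which should give around 20 positives, and investigate any that PCR misses. Afterward, keep culturing 5 to 10% of negatives, and repeat the comparison at the new site. A PCR positive that won't culture may be dead cells or a culture miss, so reswab that spot and trend those results separately.

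Kits will probably cost more than your media, so the saving is mainly labor. I'd avoid pooling at first, because at 6% about a quarter of five-sample pools would need retesting. If cost or machine access gets in the way, trial one MSRV plate per sample instead, streaking only those showing migration, though it misses nonmotile strains.

Spend some of the savings on typing isolates, which helps distinguish a resident strain from repeated introductions.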